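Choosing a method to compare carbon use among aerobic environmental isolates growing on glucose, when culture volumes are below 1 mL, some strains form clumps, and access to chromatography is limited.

I'd measure glucose depletion with a glucose oxidase/peroxidase plate assay, which needs only 5 to 10 µL of spun supernatant and is unaffected by clumps. Use defined medium, at least three replicate cultures and four or five time points, with uninoculated controls to correct for evaporation.

Since clumping makes optical density unreliable, normalise to total protein. Harvest whole parallel cultures, wash the pellets, lyse them in hot 0.1 M NaOH and run a BCA assay.

Pseudomonas, Burkholderia and their relatives can convert glucose to extracellular gluconate, so depletion can overstate carbon use and misrank isolates. If you may have these, run an enzymatic gluconate plate assay on the same supernatants and compare the fall in glucose plus gluconate, in mM. Freeze spare supernatant and save chromatography for strains with high consumption but little biomass, which may release 2-ketogluconate or other acids. If total carbon removal matters most, a chemical oxygen demand test on diluted supernatant is a better proxy, while MicroResp suits comparisons of respiration.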